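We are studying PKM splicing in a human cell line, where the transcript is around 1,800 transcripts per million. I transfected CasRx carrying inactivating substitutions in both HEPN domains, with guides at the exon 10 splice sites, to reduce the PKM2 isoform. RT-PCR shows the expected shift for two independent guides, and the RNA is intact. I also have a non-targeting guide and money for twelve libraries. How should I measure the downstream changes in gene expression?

A standard comparison of targeting and non-targeting guides will serve you well.

Abundant targets cause trouble when the Cas13d is an active nuclease. Binding then triggers cleavage of bystander RNAs, and CasRx or DjCas13d can distort expression despite good integrity scores. DjCas13d can shift hundreds of genes with no visible rRNA damage. For a cutting experiment on a top 5% transcript, I would recommend hfCas13d, which usually gives similar knockdown with far fewer changes. Labs differ on that ranking, so check it with an untargeted reporter if you ever move to an active enzyme.

Your protein has both HEPN domains inactivated. Those domains carry out both target and bystander cleavage, so it binds PKM without cutting, however plentiful the transcript is. Keep your construct and proceed as follows.

1. Prepare four independent transfections for each of the two targeting guides and the non-targeting guide, using equal plasmid amounts throughout.
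2. Harvest all three conditions together within each replicate, at the time when you saw the splicing shift.
3. Check RNA quality, and confirm the isoform change by RT-PCR in every sample. Check PKM2 protein in parallel wells, since it may fall later than the RNA.
4. Make the twelve libraries in one batch and sequence paired ends, so that you can quantify exon usage as well as gene counts.
5. Fit the counts with a standard package such as DESeq2, including transfection day in the model. Compare each targeting guide with the control at a 5% false discovery rate.
6. Give priority to genes that move in the same direction with both guides, which guards against one guide binding elsewhere.
7. Validate the most important genes by qPCR in fresh transfections.

You can read the shared changes in the usual way, as candidate consequences of the isoform switch.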